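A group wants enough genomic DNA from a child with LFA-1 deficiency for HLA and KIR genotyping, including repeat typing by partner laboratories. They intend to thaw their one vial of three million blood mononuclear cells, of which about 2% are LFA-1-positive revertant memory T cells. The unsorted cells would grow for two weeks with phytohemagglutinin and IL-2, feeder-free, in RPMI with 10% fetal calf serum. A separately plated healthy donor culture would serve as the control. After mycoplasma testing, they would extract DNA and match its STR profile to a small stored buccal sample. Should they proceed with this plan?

The vial holds two kinds of T cell that may grow unequally. LFA-1 supports the cell contacts involved in activation, so the revertant memory cells could respond better to phytohemagglutinin and rise well above their starting 2%. After two weeks, the culture might be a poor representation of the child's blood, which would matter for a functional assay or for measuring the disease mutation.

For this purpose, however, the two populations are equivalent. The reversion concerns ITGB2 on chromosome 21, while HLA lies on chromosome 6 and KIR on chromosome 19. Revertant and deficient cells carry the same inherited alleles at both. T cell clones differ in which KIR genes they express and in their receptor rearrangements, but neither difference changes genomic typing. A short primary culture is also unlikely to become dominated by cells that have lost either region. If the positive cells were really maternal or transfusion-derived, their expansion would matter, but the planned STR comparison with the buccal sample addresses that, as well as a mix-up with the healthy donor.

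Poor growth is a risk with only one vial. Still, LFA-1 deficiency generally weakens rather than abolishes the response to a strong mitogen, added IL-2 supports proliferation, and unsorted mononuclear cells supply their own accessory cells. Any revertant advantage would only help the yield, while omitting feeders avoids introducing another person's DNA. Direct extraction would give at most about 18 micrograms before thawing and purification losses, whereas even modest expansion would leave a more comfortable supply for repeated typing in several laboratories.

They should proceed as planned.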